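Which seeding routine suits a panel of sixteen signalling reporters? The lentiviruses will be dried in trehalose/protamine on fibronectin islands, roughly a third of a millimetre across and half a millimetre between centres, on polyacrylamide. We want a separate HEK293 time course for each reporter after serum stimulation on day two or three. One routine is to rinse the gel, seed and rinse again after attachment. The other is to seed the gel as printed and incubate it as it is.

An island's signal identifies a reporter only to the extent that its cells express the construct printed there. In this system, rinsing before seeding or after attachment increases cross-contamination between islands, so use the second routine. The washes meant to clean up the array make its labels less reliable. Moving liquid may sweep vector sideways, and the later wash may also relocate cells.

**Set up and read the array as follows.**

1. Add HEK293 cells at 40% confluence directly to the freshly printed, unrinsed gel.
2. Allow 30 minutes at room temperature for attachment.
3. Transfer the dish to 37 °C and 5% CO₂. Keep the same medium and leave unattached cells in it.
4. Stimulate and image at two to three days, when the array tolerates washing and perfusion. By day four, the cells form mounds that detach easily.
5. Expect a few cells to express a neighbouring reporter. Exclude sub-regions that are unusually bright or follow a different time course, then average the remainder of each island.

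**If you want a gentler rinse or any wash before day two, test it first.**

1. From one print run, prepare replicate dishes with two colours on adjacent islands and some islands without vector.
2. Assign dishes to no rinse, a rinse before seeding or a rinse after attachment.
3. Two to three days later, measure the fraction of wrong-colour cells on virus-printed islands and the fraction of fluorescent cells on vector-free islands.
4. Compare the groups. A rise with the early rinse points to moved vector, while a rise with the later one could reflect vector or cells. Similar, low values mean no detectable rinse problem. High values everywhere suggest printing carry-over, vector release or relocating cells.

Use the unrinsed routine unless a rinse outperforms it within the same print run.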